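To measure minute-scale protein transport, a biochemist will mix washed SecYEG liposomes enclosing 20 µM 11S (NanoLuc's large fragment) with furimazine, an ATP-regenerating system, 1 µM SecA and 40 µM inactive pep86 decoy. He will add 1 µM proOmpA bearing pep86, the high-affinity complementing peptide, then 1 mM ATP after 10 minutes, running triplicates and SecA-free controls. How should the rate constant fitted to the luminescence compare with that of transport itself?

The fitted rate constant should closely match that of transport, measured up to the point where the pep86 tag enters the lumen.

The signal requires both translocation and luciferase assembly, so it would misreport transport if pep86 bound 11S on a similar or slower timescale. With 20 µM 11S inside the vesicles, even a modest association constant of roughly 10⁵ M⁻¹ s⁻¹ gives a binding rate of about 2 s⁻¹, or a delay of half a second. That is around a hundred times faster than transport taking a minute, and binding ten times slower would still make little difference. The affinity is roughly nanomolar, so capture is essentially complete, and furimazine crosses membranes readily.

Washing and the excess decoy suppress signal from any 11S outside the vesicles, while the 10 minute preincubation establishes a baseline before ATP starts the reaction. The SecA-free controls reveal the remaining background. After subtracting this and allowing for any initial lag in the fit, he can read the rise in luminescence as transport kinetics.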